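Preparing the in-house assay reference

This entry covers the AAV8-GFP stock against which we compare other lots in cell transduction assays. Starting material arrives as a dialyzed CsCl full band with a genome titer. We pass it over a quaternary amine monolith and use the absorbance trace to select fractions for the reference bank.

The trace reflects surface charge. Full capsids exposing VP1's acidic N-terminus survive CsCl and, without magnesium, largely overlap normal ones, defeating tail trimming.

1. Include 10 mM MgCl₂ in both pH 9.0 buffers, because it resolves them. Whether 2 mM suffices is unknown.
2. Run a gradient to about 250 mM NaCl, so they emerge after the main peak.
3. Bank only the main full peak, neutralizing promptly because prolonged alkalinity shifts retention.
4. Assay both fractions at several equal genome doses, since evidence that late particles transduce less is weak.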